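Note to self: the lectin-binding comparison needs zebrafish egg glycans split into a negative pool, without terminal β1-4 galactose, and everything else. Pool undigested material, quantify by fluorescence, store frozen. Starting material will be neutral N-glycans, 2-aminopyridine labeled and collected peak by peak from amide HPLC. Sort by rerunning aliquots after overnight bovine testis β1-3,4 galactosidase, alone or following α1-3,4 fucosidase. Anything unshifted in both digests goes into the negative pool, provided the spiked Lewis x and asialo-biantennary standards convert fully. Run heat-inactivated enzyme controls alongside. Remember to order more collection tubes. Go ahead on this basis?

Both standards carry galactose on an antennal GlcNAc. Their full conversion shows that the galactosidase works in the sample and that the fucosidase can unblock Lewis x. Spiking covers inhibition by the matrix, and the heat-inactivated controls cover shifts unrelated to enzyme activity. Loss of one hexose should be readily visible on amide HPLC, and pooling undigested material keeps digestion products out of the binding comparison.

The negative pool, though, depends on every terminal β1-4 galactose in the eggs being as cleavable as those in the standards. Fish glycans need not follow mammalian patterns. Zebrafish can put β1-4 galactose on another galactose in extended Lewis x antennae, and galactose on the core α1-6 fucose is also a possibility. Neither standard tests these settings. Galactosylated core fucose is a particular risk, because the bovine enzyme may cleave it poorly and an α1-3,4 fucosidase would do nothing to help. Such a glycan could stay unshifted in both digests while every control passed, placing the very residue being excluded in the negative pool. Lectin binding to that pool could then be misread as galactose-independent.

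The enzyme's β1-3 activity causes the opposite error, sending some true negatives into the other pool. That costs material and some contrast, but it is tolerable provided that pool is treated as a mixture. Contamination of the negative pool is the more damaging mistake, and longer digestion or more of the same standards would not exclude it. The reducing-end label helps here, since fragments that retain it show what is attached to the core.

Go ahead with collection and digestion, but keep the unshifted peaks separate until an aliquot of each has been examined by tandem mass spectrometry. Pool as negative those whose composition and fragments fit structures without terminal galactose, such as oligomannose or GlcNAc-terminated glycans. Any peak showing hexose on core fucose, an unexplained antennal hexose or an ambiguous spectrum goes with everything else.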